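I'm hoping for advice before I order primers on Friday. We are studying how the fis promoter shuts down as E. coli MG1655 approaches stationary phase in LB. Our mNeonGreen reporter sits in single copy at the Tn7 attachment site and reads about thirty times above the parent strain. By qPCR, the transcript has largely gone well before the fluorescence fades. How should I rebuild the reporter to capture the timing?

The usual first move is to attach the mid-speed ssrA degradation tag, AAV, since it works well on plasmids. At your single locus, it could take that thirtyfold signal down to background. Order primers for ASV instead. It is billed as the slowest of the common tags, but mNeonGreen responds so strongly that you can expect a half-life close to an hour, with roughly half the brightness or a bit more remaining. Make AAV only as an extra strain.

Reports are mixed and your promoter may behave differently, so calibrate before trusting the timing. Grow the ASV strain with your current reporter and the parent. Block translation with chloramphenicol and spectinomycin, first making sure that your integration left no resistance to either. Collect readings ten minutes apart for three hours, subtract background, and divide by optical density. Plot tagged over untagged signal and locate the halfway point.

Do this in exponential and early stationary cultures. Finally, check that an untreated culture follows your qPCR decline, allowing for the lag while existing protein clears.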